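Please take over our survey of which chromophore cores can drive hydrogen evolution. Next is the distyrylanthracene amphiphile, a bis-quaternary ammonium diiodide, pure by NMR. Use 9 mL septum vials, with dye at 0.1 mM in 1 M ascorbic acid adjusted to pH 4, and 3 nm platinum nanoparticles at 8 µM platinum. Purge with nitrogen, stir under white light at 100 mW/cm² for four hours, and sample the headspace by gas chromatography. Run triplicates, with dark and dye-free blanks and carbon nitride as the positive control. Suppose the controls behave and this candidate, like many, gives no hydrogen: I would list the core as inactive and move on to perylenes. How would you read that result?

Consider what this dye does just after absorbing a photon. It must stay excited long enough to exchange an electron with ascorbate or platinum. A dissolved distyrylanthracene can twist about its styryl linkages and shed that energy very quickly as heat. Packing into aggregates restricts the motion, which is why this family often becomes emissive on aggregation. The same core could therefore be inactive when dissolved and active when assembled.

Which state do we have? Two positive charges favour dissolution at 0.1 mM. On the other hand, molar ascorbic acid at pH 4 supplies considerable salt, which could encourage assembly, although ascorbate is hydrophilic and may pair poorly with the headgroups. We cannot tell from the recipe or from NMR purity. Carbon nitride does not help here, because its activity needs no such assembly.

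Now ask which anion a headgroup actually meets. There are hundreds of millimolar ascorbate and just 0.2 mM iodide, so the original counterion is probably displaced. Soft, poorly hydrated anions bind ammonium headgroups and help them pack, whereas ascorbate prefers to stay in water. Our donor may therefore be dissolving the dye and switching off its photochemistry. More salt of any hydrophilic kind is unlikely to help, since the solution is already well screened. We need a charge-diffuse anion, and enough of it to compete.

I would not list the core as inactive yet. I would add sodium iodide stepwise to the dye in this same donor solution, going into the tens of millimolar, and look for a plateau in fluorescence together with visible particles under the microscope. Although iodide binds platinum, the catalyst has been found experimentally to keep working in such suspensions, on limited evidence so far. I would then measure hydrogen with and without the added iodide, and judge the core on the assembled sample.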